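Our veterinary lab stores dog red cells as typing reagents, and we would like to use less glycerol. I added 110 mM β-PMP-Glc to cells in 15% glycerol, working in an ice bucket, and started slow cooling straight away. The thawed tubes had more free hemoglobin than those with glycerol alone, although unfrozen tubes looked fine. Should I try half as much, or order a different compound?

Change the incubation first. This glucoside can leave red cell integrity 10–20 percentage points below glycerol alone when exposure is cold or skipped, yet raise it by a similar amount after 5–10 minutes at room temperature. It may need warmth to enter cells or interact with membranes, though the mechanism is unproven.

Start with 10 minutes on the bench, staggering additions so that exposure is equal. The evidence is narrow, so find the window for dog cells by comparing 0, 5, 10 and 30 minutes, warm and cold, each with its own glycerol control. Half an hour may already be too long, and healthy unfrozen tubes won't reveal that.

Seed ice at −5°C, wait five minutes, cool at 1°C/min to −40°C and transfer to −80°C. After thawing at 37°C, percent integrity is 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin].

Halving the dose is no safe compromise, since 55 mM can also do worse than no additive. Once timing is settled, titrate both upward and downward, and check methemoglobin, because intact cells can still be oxidized.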